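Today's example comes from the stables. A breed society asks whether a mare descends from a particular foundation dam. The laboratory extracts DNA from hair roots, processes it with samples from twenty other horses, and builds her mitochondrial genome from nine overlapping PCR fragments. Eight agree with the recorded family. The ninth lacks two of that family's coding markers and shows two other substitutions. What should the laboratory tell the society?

Go back to the mare's original DNA and test both sides of the disagreement. Amplify the ninth fragment afresh and read it end to end, overlaps too. Also amplify at least one of the eight and read positions that tell lineages apart. With enough DNA, do every fragment, since several can be exchanged. Yesterday's products won't do, because they contain yesterday's mistakes.

Why bother with the eight? Mitochondrial genomes don't recombine, so we may be looking at two horses, and counting fragments cannot establish which is ours. Usually the loner is the stranger. But if it alone is hers, it will repeat beautifully, and you will certify her pedigree on another animal's DNA. We have little evidence on how often that happens, and one extra PCR lets you check.

To choose your positions, list her differences from the horse reference, find the best lineage, and note what is extra or missing. Seek a second lineage explaining those exceptions, including among the twenty, and see whether the switch follows fragment boundaries.

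Now weigh the evidence. Coding transversions and indels earn three points, and ordinary coding transitions two. Coding hotspots and ordinary control-region changes earn one, control-region hotspots a half, and unstable control-region repeat lengths nothing. Leave out private variants, add the conflicts against each lineage, and keep the lower total. Three deserves investigation, and six strongly suggests a mosaic. Treat those cutoffs as rough in horses. Short fragments, close relatives and poorly known lineages can all conceal an exchange.

Classify each fresh read by itself. If the ninth joins a reconfirmed majority, replace that whole fragment. If it stands and the majority moves, start the genome again. If both reproduce within one lineage, accept the private variants. If two lineages survive, pursue contamination or nuclear copies.

Finally, verify expected markers and raw overlaps, look for the donor horse, and check whether it received her fragments. Then answer the society.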